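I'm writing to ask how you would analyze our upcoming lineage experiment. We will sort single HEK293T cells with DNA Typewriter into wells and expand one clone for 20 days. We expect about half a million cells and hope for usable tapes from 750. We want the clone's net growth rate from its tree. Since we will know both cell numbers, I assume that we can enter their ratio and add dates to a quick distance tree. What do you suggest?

I would change both parts, starting with the dates. When a UPGMA tree from HEK293T Typewriter cells keeps its topology and gets new times from SciPhy, the inferred growth is over twice as high and the doubling time becomes implausibly short.

Give the tapes directly to SciPhy in BEAST 2 and estimate relationships and times in one analysis. Set the origin to 20 days, let editing rates differ between tapes and let insertion probabilities be unequal. Reserve two weeks of computing.

Your ratio matters less, but entering it in a constant-rate model will understate growth by about a sixth. Let the model estimate the sampling fraction, and save the count for checking. Half a million cells in 20 days corresponds to a net rate r near 0.66 per day, or a doubling about every 25 hours. Your fitted exp(20r) should land near the actual count, and ln(2)/r near the line's usual doubling time.

If you cannot get the computing time, make the UPGMA tree with order-aware distances, multiply its branches by 20/root height, fit a birth-death-sampling model to those unchanged times and report that slightly higher rate.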